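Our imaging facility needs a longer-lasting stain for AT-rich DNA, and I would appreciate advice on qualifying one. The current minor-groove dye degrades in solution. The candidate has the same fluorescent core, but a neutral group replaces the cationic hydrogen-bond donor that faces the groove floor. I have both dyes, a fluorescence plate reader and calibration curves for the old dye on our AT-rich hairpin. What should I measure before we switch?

The usual approach is to titrate the standard hairpin and compensate for any dimness with more dye. That cannot distinguish a weaker stain from one that now prefers different DNA. The donor you removed may have both drawn the dye into AT-rich grooves and clashed with guanine amino groups. AT binding can therefore fall while GC binding rises, and nothing makes them stop at a tie.

Prepare matched hairpins with one candidate site each, introducing GC pairs singly and doubly at central and flanking positions. Titrate each hairpin into a fixed, low concentration of each dye, using the same buffer and pH. Fit binding curves, since brightness alone mixes affinity with fluorescence efficiency. Then order the hairpins by affinity separately for each dye.

Switch only if the orders agree, including the hairpins the old dye rejects. Otherwise your images could highlight quite different regions. Support for reversal is narrow and comes from crosslinking chemistry, so treat it as a possibility that these titrations will test.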